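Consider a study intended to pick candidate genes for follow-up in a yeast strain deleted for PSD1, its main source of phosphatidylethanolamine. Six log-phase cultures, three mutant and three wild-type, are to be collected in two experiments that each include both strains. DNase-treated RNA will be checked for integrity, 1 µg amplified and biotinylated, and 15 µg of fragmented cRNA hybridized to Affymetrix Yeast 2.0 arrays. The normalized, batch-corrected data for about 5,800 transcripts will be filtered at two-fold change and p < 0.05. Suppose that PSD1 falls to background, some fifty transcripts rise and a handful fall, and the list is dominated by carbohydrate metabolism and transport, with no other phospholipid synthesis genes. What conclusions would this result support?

Let's start with what anchors the result. PSD1 falling to background confirms the strain identity and shows that the arrays register a real loss. Both strains appear in both experiments, so batch correction can remove batch differences without removing the genotype effect.

Could we be missing compensation through PSD2 or the Kennedy pathway genes EKI1, ECT1 and EPT1? A 1.5-fold rise would fail our filter, and arrays compress ratios somewhat. But a strong induction should register, and the same assay has found some fifty increases. We can also inspect those genes' unfiltered values directly. Small changes remain possible, as does greater flux through existing enzymes, but neither undermines the candidates we did find.

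Could the list be chance? Testing 5,800 transcripts at p < 0.05 would give up to about 290 false calls by itself. Requiring a twofold change removes most of those in reasonably consistent cultures, and noise would be unlikely to give such a lopsided, functionally coherent list. Individual entries may still fail confirmation.

Why carbohydrate genes? Psd1 supplies mitochondrial phosphatidylethanolamine, so altered respiration and growth could readily change carbon metabolism and stress responses. These genes also respond to glucose depletion, but that would require the strains to be harvested at appreciably different stages, which is unlikely with log-phase cultures at matched density. An indirect response to the deletion is still a real response.

We would conclude that, under these conditions, losing PSD1 produces a limited, mainly upward transcriptional response centred on carbohydrate metabolism and transport, with no other phospholipid synthesis gene meeting our criteria. That is a sound candidate list to take into qPCR, complementation, and growth and lipid measurements in deletion mutants. It does not establish direct regulation by phosphatidylethanolamine, or show that the alternative pathways make no contribution.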